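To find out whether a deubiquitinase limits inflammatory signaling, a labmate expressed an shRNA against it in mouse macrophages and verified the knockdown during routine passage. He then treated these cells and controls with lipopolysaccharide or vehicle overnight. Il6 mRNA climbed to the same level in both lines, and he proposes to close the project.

Assay the deubiquitinase transcript in the overnight samples first. Silenced mRNA can return within 24 hours of stimulation with no change in control cells, so verification during passage cannot support this null. The evidence is slim and comes from a different stimulus, but checking takes one plate.

For vehicle and lipopolysaccharide separately, find the surviving fraction as 2^−(ΔCq_shRNA − ΔCq_control), taking ΔCq as target minus reference. If it climbs close to 1 with treatment, the question remains open, and he should retest in knockout macrophages, where RNA interference plays no part.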